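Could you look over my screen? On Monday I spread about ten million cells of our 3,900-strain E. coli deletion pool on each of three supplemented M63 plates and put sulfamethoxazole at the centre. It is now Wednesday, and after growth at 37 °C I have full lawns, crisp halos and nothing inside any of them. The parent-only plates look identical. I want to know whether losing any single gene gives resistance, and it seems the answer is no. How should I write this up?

Put all the plates back, protect them from drying, and score them next Monday, at seven days. Photograph them today and log the result as inconclusive.

Your lawn grew where there is hardly any drug. A resistant cell inside a sulfonamide halo may still be partly inhibited and take days longer to become visible, even if it grows normally without drug. Two days is enough for most antibiotics, but here it can hide real hits, such as deletions of enzymes that divert folate intermediates. Crisp halos and three matching plates cannot rule that out.

On day seven, compare the library with the equally old parent plates to judge background from mutation or fading drug. Sequence up to about 48 zone colonies per plate and call genes found in at least two. Mix each candidate 1:500 with the parent, repeat the full week, and identify four zone colonies. Three or four matches is strong confirmation.

The shortest adequate wait is unknown, so daily photographs are worthwhile. If the halos remain empty, write "no resistance detected under these conditions."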